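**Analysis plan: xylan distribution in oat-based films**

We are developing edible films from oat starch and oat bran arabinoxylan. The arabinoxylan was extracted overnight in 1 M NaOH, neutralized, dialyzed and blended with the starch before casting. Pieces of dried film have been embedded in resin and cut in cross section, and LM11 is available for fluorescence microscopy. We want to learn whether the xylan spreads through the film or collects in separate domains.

The standard first choice is arabinofuranosidase digestion followed by LM11, and we will use it. That approach can mislead in intact oat endosperm, where some walls remain dark until treated with alkali, probably because their xylan is acetylated. Our polymer was extracted in strong NaOH, which has already removed its esters, so the sections need no deacetylation.

We will image digested and buffer-treated sections at equal exposure, with xylanase and preabsorbed-antibody controls. Regions with reproducible, specific labeling will be scored as xylan-containing domains, and dark regions as having no detectable xylan.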